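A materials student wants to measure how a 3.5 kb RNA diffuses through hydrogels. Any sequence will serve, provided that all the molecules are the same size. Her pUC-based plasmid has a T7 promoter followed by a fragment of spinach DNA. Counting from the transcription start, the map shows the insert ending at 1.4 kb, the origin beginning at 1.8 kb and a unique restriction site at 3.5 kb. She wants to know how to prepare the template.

**1. What is wrong with the usual choice of cutting at 3.5 kb?**
Transcription would cross the pUC origin, an unannotated terminator that can stop roughly half the polymerases, giving two RNA sizes.

**2. What should she build instead?**
She should add at least 1.7 kb of insert and cut at 3.5 kb, ahead of the relocated origin, or switch to an origin-free template.

**3. How should she check it?**
She should run a DNase-treated pilot on a denaturing gel, because stopping may depend on conditions and new DNA may also contain stops.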